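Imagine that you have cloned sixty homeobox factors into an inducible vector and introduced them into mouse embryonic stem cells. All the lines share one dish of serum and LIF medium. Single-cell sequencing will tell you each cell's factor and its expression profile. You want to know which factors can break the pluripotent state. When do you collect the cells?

Most people would wait three to five days, reasoning that LIF resists differentiation. But a powerful factor has already redirected transcription within 12–24 hours. From then on, its cells fall behind through slower division and increased death, and the dish fills with cells that never responded. Waiting removes the very thing you came to find. So take your main sample at about 24 hours. If you can afford another, collect it near 72 hours for slower factors, and keep the early hits even when they vanish from that later sample.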